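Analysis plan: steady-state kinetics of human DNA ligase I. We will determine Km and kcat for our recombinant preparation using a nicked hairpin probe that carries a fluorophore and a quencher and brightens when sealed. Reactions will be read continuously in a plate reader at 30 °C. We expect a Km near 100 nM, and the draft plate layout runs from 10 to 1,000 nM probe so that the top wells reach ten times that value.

Fitting that whole range could underestimate both Km and kcat. At high concentrations, a molecular beacon's fluorescence can lag behind ligation, so apparent rates fall although the enzyme is uninhibited. A substrate-inhibition term would merely turn this artefact into a false Ki. We will therefore revise the layout.

1. The main series will be 10, 20, 40, 70, 100, 140, 180 and 225 nM, in triplicate, with saturating ATP and about 1 nM ligase. We will use less enzyme if the lowest wells deplete too quickly.
2. Wells at 300, 600 and 1,200 nM will locate the readout's ceiling. The provisional limit of about 300 nM rests on thin evidence and may differ for our probe.
3. We will calibrate with nicked and fully sealed probe, taking the sealed slope minus the nicked slope as the conversion factor. These standards cannot be assumed to correct a delay.
4. Before fitting, we will inspect every trace and set the cutoff safely below any concentration showing a lag or falling rate.
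5. Any downturn will be checked across the full range with end-labelled, quencher-free substrate under matching conditions, stopped early and resolved on a urea gel. We will compare fraction ligated multiplied by substrate concentration, because the fraction alone falls with ordinary saturation. Inhibition will be considered only if gel rates also fall. High wells that show no lag and agree with the gel will be retained.
6. We will divide valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and calculate kcat = Vmax/[E]. We will then refit without the highest retained concentration to check stability.

The report will explain all exclusions and describe kcat as extrapolated, since twice Km gives only two-thirds of Vmax. If Km approaches or exceeds the ceiling, gel time courses will replace the plate assay.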